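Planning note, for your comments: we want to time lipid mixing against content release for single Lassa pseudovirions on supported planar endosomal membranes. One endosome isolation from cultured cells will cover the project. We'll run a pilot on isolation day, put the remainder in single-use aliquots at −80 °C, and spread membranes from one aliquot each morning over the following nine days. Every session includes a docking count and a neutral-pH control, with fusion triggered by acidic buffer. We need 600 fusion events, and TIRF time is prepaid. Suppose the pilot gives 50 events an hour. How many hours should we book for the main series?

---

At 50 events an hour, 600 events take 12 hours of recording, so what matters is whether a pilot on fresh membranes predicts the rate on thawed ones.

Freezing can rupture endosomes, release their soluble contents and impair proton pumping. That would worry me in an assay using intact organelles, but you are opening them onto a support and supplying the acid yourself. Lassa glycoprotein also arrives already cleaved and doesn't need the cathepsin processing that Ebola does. But is it enough for the lipids and receptors to survive? For a binding assay it might be. Your vesicles must also spread into a bilayer that can fuse, and ruptured or clumped ones may not. Single-use aliquots don't avoid that first freeze. Particles could still stick to a malformed membrane, and neutral pH would be quiet either way, so both controls could pass while yield collapses.

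The severity and the remedy are experimental findings, on limited evidence. Thawed endosomes tend to give membranes that dock normally but barely fuse, so extra hours wouldn't help. Endosomes kept at 4 °C stay usable for two weeks, losing roughly a quarter of their fusion efficiency.

So don't freeze them. Refrigerate the whole preparation and spread membranes from it each morning. Allowing for that loss gives about 38 events an hour, so book 16 hours of acquisition, plus setup and controls. Each session, check that the membrane looks smooth and compare fused per docked particles with the pilot.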